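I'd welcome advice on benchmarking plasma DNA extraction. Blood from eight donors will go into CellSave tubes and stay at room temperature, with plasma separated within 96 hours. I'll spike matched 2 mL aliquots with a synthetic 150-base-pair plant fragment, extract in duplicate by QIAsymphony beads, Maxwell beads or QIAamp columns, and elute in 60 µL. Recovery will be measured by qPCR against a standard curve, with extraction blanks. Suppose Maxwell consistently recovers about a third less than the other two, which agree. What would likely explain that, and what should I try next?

The spike enters after plasma separation, so cell lysis during the 96-hour hold cannot add to its signal, and degradation before extraction should affect matched aliquots equally if timing is consistent. It does meet residual preservative, which could conceivably link DNA to protein or hinder binding. However, exposure is brief, the preservative is diluted, and QIAsymphony beads match the columns in the same plasma. A general problem with beads therefore doesn't fit. A Maxwell-specific interaction is possible but less likely than an ordinary difference in kit efficiency.

Next, the fragment must be freed from protein and captured. Short DNA is sensitive to binding chemistry and the ratio of plasma to buffer, so some can stay in the supernatant, particularly if 2 mL exceeds the chosen Maxwell protocol's input. More can leave in washes or on untransferred beads. Capturing 60% rather than 90% would explain the whole gap and is quite plausible.

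At elution, DNA can remain on the beads or in liquid trapped among them. Adding 60 µL does not guarantee collecting 60 µL, so recovery should use measured volumes. Finally, carried-over beads or wash solution could inhibit qPCR. A one-third deficit is only about 0.6 cycles, making this worth checking, though blanks will not reveal it.

The likeliest explanation is that this Maxwell protocol really recovers less short DNA, mainly through incomplete capture or elution. First confirm the kit's input limit, measure eluate volumes and test a fivefold dilution for inhibition. Then add spike directly to a finished unspiked eluate, re-elute the beads and re-extract the spent binding mixture to locate the loss. Comparing 1 mL with 2 mL input tests overloading. If the gap persists, choose QIAsymphony for automation or QIAamp for manual work, confirming the ranking with a short endogenous target because native DNA is nucleosome-bound.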